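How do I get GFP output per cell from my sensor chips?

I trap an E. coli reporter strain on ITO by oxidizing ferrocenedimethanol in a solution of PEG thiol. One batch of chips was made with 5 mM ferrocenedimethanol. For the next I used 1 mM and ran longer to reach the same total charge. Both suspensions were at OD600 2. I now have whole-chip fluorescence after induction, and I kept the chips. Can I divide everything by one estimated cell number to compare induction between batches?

A shared denominator would probably make the 1 mM batch look poorly induced when it simply holds far fewer bacteria. With live E. coli, little gel grows below about 2 mM mediator, even as charge keeps accumulating. The likely explanation, although it has not been measured directly, is that cells reduce the oxidized mediator before it crosslinks the PEG. An OD600 of 2 does not protect you.

Take confocal stacks of the rinsed chips, using a cell stain that does not depend on induction. Scale the counts to the coated area, then divide each chip's background-corrected fluorescence by its own cell number. Nearly bare chips cannot give a reliable ratio and should be remade.

For replacements, use 5 mM at +0.8 V for about 60 s, with a fixed wait after loading so that settling is consistent. Label about 0.1% of the PEG in a contrasting color to see the gel itself. If you need less mediator, first plot thickness and cell count against charge at each concentration, and stay safely above those where growth stalls.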